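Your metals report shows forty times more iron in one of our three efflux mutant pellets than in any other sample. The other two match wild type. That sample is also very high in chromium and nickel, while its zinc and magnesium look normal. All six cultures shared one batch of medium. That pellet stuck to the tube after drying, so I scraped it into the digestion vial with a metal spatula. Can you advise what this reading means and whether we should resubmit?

That reading almost certainly reflects contamination from the spatula. Stainless steel is mostly iron, chromium and nickel, and a speck too small to see can swamp the iron in a cell pellet once digested. Normal zinc and magnesium argue against excess biomass or a dilution error, and the other five samples make the shared medium an unlikely source.

Exclude that sample's iron, chromium and nickel results and record why. I would disregard its manganese too, since steel contains some. Don't try to subtract the contamination, and don't pay to rerun the same digest, because the metal is already dissolved in it. Your two unaffected mutant samples suggest no difference from wild type under these conditions, though two replicates could miss a modest effect.

I would resubmit if you need three replicates for a figure or statistics. An untouched spare pellet from that culture would do. Otherwise, grow three fresh cultures of each strain together, so that a batch difference can't be mistaken for a mutant effect, and include an empty tube taken through every step as a blank.

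Next time, dry the pellets in acid-washed tubes suitable for digestion, so the nitric acid can be added directly. If you must transfer one, do it as a slurry in ultrapure water with a plastic tip before drying.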